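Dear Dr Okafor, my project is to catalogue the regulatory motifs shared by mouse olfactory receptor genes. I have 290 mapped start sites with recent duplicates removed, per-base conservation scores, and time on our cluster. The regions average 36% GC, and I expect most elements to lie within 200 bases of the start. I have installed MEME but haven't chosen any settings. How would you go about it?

Your sequences are far from typical in composition, and that makes the choice of null model consequential. A null fitted closely to an odd sample protects you against false discoveries, but it also absorbs true patterns that are odd in the same direction. When every possible pattern is being tried, a small real excess then has little hope of reaching significance.

The natural choice for you would be a background trained on the nearby DNA. Being AT-rich, it would make homeodomain sites look expected, and your catalogue would omit an experimentally supported class of element. A background from all mouse promoters, near 50% GC, lets MEME find them, although generic models can miss other motifs and promote artifacts.

I would therefore be generous in discovery and strict afterwards. Search the 200-base windows twice, once with a model from a few kilobases around your start sites and once with the all-promoter model. Add a word-counting program such as Weeder, and put every candidate into one list.

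Next, scan for each candidate and test its abundance against 10,000 shuffles that retain dinucleotide frequencies. Test its location against the neighbouring 200 bases upstream, and use your conservation scores to compare its sites with the remaining promoter bases. Correct for the number of motifs, and head the catalogue with those that survive all three tests.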